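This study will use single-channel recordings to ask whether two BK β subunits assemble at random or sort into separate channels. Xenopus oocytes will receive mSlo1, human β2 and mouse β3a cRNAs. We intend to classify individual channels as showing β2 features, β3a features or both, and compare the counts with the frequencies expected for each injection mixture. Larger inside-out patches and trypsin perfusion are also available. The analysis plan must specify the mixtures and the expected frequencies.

In oocytes, mouse β3a contributes far less than its injected share when human β2 is present, although it fills nearly all β sites when supplied alone in sufficient amounts. The β2 advantage is around sixfold per unit of cRNA, and recording channels one at a time samples that same skewed population. Expectations based on injected ratios would make a surplus of β2-only channels look like a departure from random assembly.

1. We will fix β2:α at 1:1 by weight and prepare β2:β3a mixtures of 1:4, 1:8, 1:12 and 1:24. Stocks and oocyte batch will be common to all groups. These doses make β3a readily detectable while leaving β2's per-unit advantage in place.

2. Additional oocytes will express each β subunit alone with α. Their macroscopic patches will supply the time constants for removal of inactivation by trypsin, which is about sevenfold slower for β2.

3. We will gauge the bias by comparing the undigested slow tail from a 1:1 mix with that from the same saturating β3a dose alone. Each will be normalized to outward current after complete digestion. A value well below half the β3a-alone tail indicates bias.

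4. We will collect macroscopic digestion time courses for the four mixtures, from the same groups that supply the single channels.

5. We will define the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are injected β2 and β3a and s is the β2 advantage. Each assembly model will be fitted to all time courses simultaneously with one s. This step matters most, since it sets every expected count.

6. Random mixing predicts frequencies of p^4 for β2-only channels and (1 − p)^4 for β3a-only channels, with the remainder mixed. Complete segregation predicts p and 1 − p, with none mixed.

We will judge each model by comparing the single-channel counts with the frequencies calculated from its own fitted p values.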